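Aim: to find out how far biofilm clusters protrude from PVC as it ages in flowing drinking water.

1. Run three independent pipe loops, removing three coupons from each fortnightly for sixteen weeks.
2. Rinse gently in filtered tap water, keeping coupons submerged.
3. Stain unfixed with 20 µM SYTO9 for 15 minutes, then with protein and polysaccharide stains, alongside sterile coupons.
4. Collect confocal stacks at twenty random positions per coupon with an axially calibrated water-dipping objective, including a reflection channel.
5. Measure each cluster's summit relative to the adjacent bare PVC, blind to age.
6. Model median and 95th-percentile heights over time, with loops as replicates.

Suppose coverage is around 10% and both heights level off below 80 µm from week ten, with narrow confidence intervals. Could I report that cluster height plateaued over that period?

A cluster lifted from a pipe loop passes from steady shear into still water, then sits through rinsing and staining before it is measured. The main physical threat along that route is drainage, because a passing air interface can flatten or strip a hydrated matrix. Keeping coupons submerged prevents this, and filtered tap water preserves the ionic conditions that govern swelling. The unfixed cells remain alive, but drinking-water organisms grow far too slowly to add appreciable height during staining. Flexible clusters may relax once flow stops, so the measurement is of resting height, which is defined consistently at every age.

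A false ceiling could arise if dye or light failed to penetrate thick clusters. Here, however, the dipping objective looks down from the water side, so the summit is the most accessible part for both. The baseline comes from reflection off adjacent bare PVC, which is plentiful at 10% coverage. A dim interior therefore would not shorten the measurement. Matrix stains reveal summits containing few cells, sterile coupons expose staining of the plastic, and calibrated water optics limit axial distortion. Heights below 80 µm are also well within the usual working distance of such objectives.

Sampling could hide continued growth if new, small clusters held down the median while older ones kept rising. The matching plateau in the 95th percentile makes that less likely, although very rare towers could still be missed. Each coupon is removed for measurement, so earlier staining cannot stunt later samples. Tall clusters may slough off within the loops, but that would be a real cause of a plateau.

None of these risks is likely to have manufactured the pattern, and I am fairly confident that the reading holds. Go ahead and report that median and 95th-percentile cluster heights plateaued from week ten to week sixteen under these loop conditions.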